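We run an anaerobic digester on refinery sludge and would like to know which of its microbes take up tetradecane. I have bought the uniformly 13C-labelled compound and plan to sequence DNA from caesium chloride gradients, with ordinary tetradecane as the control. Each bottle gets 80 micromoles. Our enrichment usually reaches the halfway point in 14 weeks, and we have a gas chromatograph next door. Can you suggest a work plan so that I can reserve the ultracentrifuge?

Heavy DNA accumulates only as cells grow on the labelled alkane, so your signal depends on how far those particular bottles have got. With hexadecane, full labelling can set a methanogenic culture back by many weeks, far beyond what the usual isotope effect predicts. Nobody knows why, and extending that slim evidence to tetradecane is a precaution. Still, stopping everything at week 14 could mean comparing half-finished controls with cultures that are just starting.

Let the chromatograph set your dates. Include bottles without alkane and measure methane weekly. Your theoretical yield is 80 × 10.75 = 860 micromoles, so harvest each treatment when it stands 430 micromoles above that background. Allow up to 28 weeks, freeze the early pellets, and reserve the centrifuge once the labelled set approaches the mark. Look for taxa enriched in heavy fractions relative to these equally advanced controls. If the two curves coincide, one harvest will do.

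Should regular readings become impossible, pull single controls near weeks 13, 14 and 16, and single labelled bottles near weeks 15, 20 and 24. Match them afterwards by residual tetradecane.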